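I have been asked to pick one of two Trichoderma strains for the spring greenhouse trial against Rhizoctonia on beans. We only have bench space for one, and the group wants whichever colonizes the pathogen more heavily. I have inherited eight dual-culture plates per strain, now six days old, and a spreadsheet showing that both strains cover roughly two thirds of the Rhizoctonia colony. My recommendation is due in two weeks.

My choice rests on how much Trichoderma is in each colony, and the spreadsheet only tells me how far it has spread on top. One strain could be packed more densely or be creeping underneath along the agar. If I call this a tie, I might discard the heavier colonizer. I need Trichoderma DNA copies per whole colony, by absolute qPCR.

I'll photograph everything first, then cut vertically through the contact zone of a spare plate per strain to see where the hyphae run.

The harvest is where I must take most care. I'll collect all mycelium inside the Rhizoctonia outline, from the overlying Trichoderma to the layer against the agar, and nothing outside it. Plugs or a light scrape could miss the very growth I'm after. Each plate's harvest gets weighed, frozen and homogenized separately, and I'll extract a weighed portion.

I need Trichoderma-specific primers with the same number of targets in both genomes, preferably one. Rhizoctonia DNA alone must give no signal. Tenfold dilutions of a known standard will give me Cq = a + b × log10(copies), and the efficiency, 10^(−1/b) − 1, should be about 90–110%. I'll also dilute extracts to check for inhibition.

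Each reaction then contains N = 10^((Cq − a)/b) copies, and each colony contains N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). I could add a Rhizoctonia assay to estimate suppression, but I won't rank by Trichoderma's share of the DNA, since that also climbs when the host declines.

With plates as replicates, a mean difference d in log10 copies gives me a 10^d-fold difference. I'll note sporulation, because spores and dead cells count too. If one strain is clearly ahead, I'll recommend it as the heavier colonizer. Whether it protects beans remains a question for the greenhouse.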